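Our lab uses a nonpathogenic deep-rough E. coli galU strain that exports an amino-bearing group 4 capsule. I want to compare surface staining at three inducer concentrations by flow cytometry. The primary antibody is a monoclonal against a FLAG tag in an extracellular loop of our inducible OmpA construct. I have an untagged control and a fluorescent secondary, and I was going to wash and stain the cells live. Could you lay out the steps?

Go ahead with live staining. Strains like yours can need dilute formalin before washing when the antibody is directed at the capsule, because that loosely held polymer may be shed during handling. Your antibody recognizes a tag in an integral outer membrane protein, which remains in place through centrifugation and washing. Losing capsule removes none of your target, so there is no reason to add an overnight fixation.

1. Grow at least three independent cultures for each inducer concentration, keeping the induction time and harvest density alike. Treat the untagged strain in the same way, and include an uninduced tagged culture.
2. Harvest in exponential phase and wash gently in cold PBS containing 1% BSA. Leave out detergents and EDTA, since deep-rough outer membranes are easily disturbed.
3. Put equal numbers of cells, about 10^7, into each tube. Set aside a secondary-only tube for every condition.
4. Add anti-FLAG antibody for one hour on ice. Titrate it beforehand on the most strongly induced sample, choosing a concentration that saturates the specific signal while leaving untagged cells near background.
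5. Wash twice in the cold buffer, then incubate with fluorescent secondary for one hour on ice in the dark.
6. Wash twice more, resuspend in filtered PBS, and add a spectrally compatible membrane-impermeant dye to flag damaged cells. Heavy expression of a membrane protein can injure the envelope.
7. Acquire promptly with identical settings for all tubes. Use a buffer blank to identify instrument noise, and exclude obvious aggregates and dye-positive cells.
8. Subtract the matching secondary-only mean from each sample's mean fluorescence, and plot the individual cultures against inducer concentration.

Look at the histograms too, because some inducible promoters give mixed populations of expressing and nonexpressing cells. If you see two peaks, report the positive fraction and its brightness. Provided the untagged cells stay negative, you can read the signal as the relative amount of accessible tag.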